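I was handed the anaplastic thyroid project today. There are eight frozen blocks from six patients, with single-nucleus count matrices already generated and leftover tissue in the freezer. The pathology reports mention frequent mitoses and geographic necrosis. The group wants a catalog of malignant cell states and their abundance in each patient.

The necrosis matters most. Cells dying in the patient can yield mitochondria-rich nuclear profiles, so my habitual 5% cutoff might remove most of a block, including much of its cancer. I need to keep those nuclei long enough to judge them.

1. I will check each block's RIN, preferably requiring 7 or higher, and save adjacent sections.

2. I will correct ambient RNA, remove doublets and tune count floors per library, beginning at 500 UMIs and 300 genes.

3. I will compute 100 × mitochondrial UMIs / total UMIs and reject only values above about 50%. That number rests on little evidence, so I will also tabulate each sample's losses at 5%, 10% and 20%.

4. I will run SCTransform, regressing out mitochondrial percentage, and cluster.

5. If a high-mitochondrial cluster persists, it gets its own label and subclustering for lineage markers, proliferation and inferred copy number. I will search there first if any tumor seems to lack malignant cells.

6. I need to establish where the death happened. Good RIN and counts argue against degradation. Cleaved caspase-3 staining and a sharply outlined high-mitochondrial area in spatial transcriptomics would persuade me more, because nuclear isolation cannot cause either.

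7. Supported populations stay, while low-complexity clusters lacking a lineage go. If the signal follows poor preparation, strict filtering is justified. I will repeat the abundance analysis with and without these nuclei.

I should also view the data before integration, which could erase real patient differences in malignant, myeloid and even T cells. To test those differences, I can run a two-patient pooled library alongside one from either patient alone and assign nuclei by genotype. If they group by patient rather than library, I will skip integration. That only vouches for parallel processing, so separate runs need their own check.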